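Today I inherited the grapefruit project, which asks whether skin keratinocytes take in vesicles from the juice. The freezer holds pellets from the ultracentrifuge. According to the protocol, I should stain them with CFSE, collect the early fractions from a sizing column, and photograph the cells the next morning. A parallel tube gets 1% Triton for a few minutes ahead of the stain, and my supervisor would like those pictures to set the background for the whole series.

I cannot set background from that tube yet. A juice pellet may contain protein clumps as well as vesicles that withstand brief detergent exposure. Both could stain, reach the early fractions, and leave cells almost as bright as usual, even with clean dye controls. Evidence from other material is thin, so I need to test ours. I will count particles, read fluorescence, and get electron micrographs of fractions with and without Triton. Membranes would mean lysis fell short, whereas fluorescent particles without membranes would suggest trying a density gradient. Meanwhile, dye-only wells will supply my baseline.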